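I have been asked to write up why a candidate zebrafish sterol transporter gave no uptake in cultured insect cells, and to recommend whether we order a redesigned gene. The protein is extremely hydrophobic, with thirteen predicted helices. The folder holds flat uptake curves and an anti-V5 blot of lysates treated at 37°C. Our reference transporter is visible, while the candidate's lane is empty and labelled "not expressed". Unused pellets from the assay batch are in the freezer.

I recommend holding the order until we have blotted a sample prepared at room temperature. The case for redesign rests on that empty lane, yet even 37°C can cost a protein this hydrophobic its band. The reference transporter only shows that it tolerates the treatment itself.

Aggregation is the likely mechanism and may be permanent, so I need the unused pellets. I will digest one with DNase I so that it pipettes without heating, then add one volume of room-temperature 2× Lamemli for 2% SDS and 5% β-mercaptoethanol. I will divide it immediately between the bench and 37°C, wait about 45 minutes, and run equal amounts. Untagged cells get both treatments too, and I want a long exposure.

A specific band would mean that the protein was made, turning the uptake question toward localisation, folding or substrate choice. Two empty lanes would send me to immunofluorescence, extraction and transfer changes, and construct and transcript checks.

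Support for this rescue is slim, so I will promise nothing. For now, my report will say that expression is unconfirmed and the uptake result cannot yet be interpreted.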